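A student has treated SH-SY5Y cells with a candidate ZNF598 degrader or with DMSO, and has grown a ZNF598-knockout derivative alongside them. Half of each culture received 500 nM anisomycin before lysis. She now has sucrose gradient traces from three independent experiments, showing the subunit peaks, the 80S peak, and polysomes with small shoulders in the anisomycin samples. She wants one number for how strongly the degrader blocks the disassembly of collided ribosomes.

Anisomycin produces halfmer shoulders even in human cells that have no ZNF598. What the knockout suppresses is the movement of material out of polysomes and into both 60S and 80S.

**Question 1. Which parts of the trace should she score?**

She should score polysomes, 60S and 80S. Compared with DMSO plus anisomycin, an effective degrader should leave polysomes higher and the other two lower. The 80S peak counts even though a simple splitting model predicts only free subunits.

Halfmers, which are mRNAs carrying an extra 40S, look like splitting products but should be reported separately. If they stayed unchanged and made up half her score, a perfect degrader would read only 50%. Scaling them to the knockout would not help, because dividing by a near-zero difference magnifies noise.

**Question 2. How does she calculate the number?**

She integrates the three regions as fractions of total ribosomal absorbance, separating the shoulders by the same rule in every trace. For each region and culture, she finds Δ, the fraction with anisomycin minus the matched fraction without it. She then calculates:

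Inhibition (%) = 100 × (ΔDMSO − Δdegrader)/(ΔDMSO − Δknockout).

The knockout Δ must be measured, since it need not be zero. She averages the regions in which DMSO and knockout differ by clearly more than replicate noise, checks that they agree, and takes her uncertainty from the independent experiments. If the controls separate poorly, she needs an anisomycin time course to find a better harvest time.

**Question 3. What should she check before trusting it?**

She should compare the unstressed traces, because reduced ribosome loading can mimic inhibition. If they differ, harringtonine runoff with puromycin labelling will assess elongation. She should also give the degrader to knockout cells, where its effect should disappear. The supporting evidence comes from gene deletion in one neuroblastoma line, so these controls matter when extending the score to a degrader.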